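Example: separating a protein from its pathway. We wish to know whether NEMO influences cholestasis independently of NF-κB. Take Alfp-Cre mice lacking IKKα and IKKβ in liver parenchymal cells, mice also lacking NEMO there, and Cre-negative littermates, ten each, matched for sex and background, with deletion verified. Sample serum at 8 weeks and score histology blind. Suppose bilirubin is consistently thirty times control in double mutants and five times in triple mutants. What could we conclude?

The informative comparison is between the two mutants, and it assumes that NF-κB is equally disabled in both. If removing NEMO somehow restored NF-κB activity, the triple mutants might be protected through the very pathway meant to cancel out. However, canonical activation depends mainly on IKKβ, and the alternative pathway requires IKKα. Both kinases are already missing, and removing their regulatory partner supplies no replacement. IKK-independent routes exist, but they would have to become strong enough, specifically on NEMO loss, to prevent most of the disease. That is unlikely. NF-κB remains functional in Kupffer cells and infiltrating leukocytes, but these are untargeted in both genotypes, so differences in their activity would be consequences of the parenchymal change.

A second possible mismatch is that Cre must recombine more loxP-flanked alleles in triple mutants, which might leave more cells with functional kinases. Explaining a sixfold difference in bilirubin would probably require a substantial population of such cells. With deletion verified in both genotypes, that is also unlikely. Both mutants carry Alfp-Cre, so any effect of Cre itself is shared, and the common control baseline cancels when thirty is divided by five.

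The conclusion would be that NEMO aggravates cholestasis in livers lacking IKKα and IKKβ, through a function independent of those kinases and the NF-κB activation they mediate. Removing it lowers bilirubin about sixfold, and the blinded histology should show whether bile duct damage lessens accordingly. Protection is partial, since bilirubin remains five times control, so some disease develops without NEMO. The experiment does not identify the mechanism, distinguish an action in hepatocytes from one in biliary cells, or show that NEMO is harmful when the kinases are present.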